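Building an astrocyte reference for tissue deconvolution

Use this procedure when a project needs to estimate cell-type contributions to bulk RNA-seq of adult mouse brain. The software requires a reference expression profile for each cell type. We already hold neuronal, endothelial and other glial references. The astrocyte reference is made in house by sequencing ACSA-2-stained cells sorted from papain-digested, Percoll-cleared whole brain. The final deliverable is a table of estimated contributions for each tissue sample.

The usual sort takes everything above the fluorescence-minus-one control, which admits ACSA-2-intermediate events carrying neuronal and endothelial RNA. The software may then assign some neuronal and vascular expression to astrocytes.

1. Select live singlets lacking CD45, CD11b and O1 to remove immune cells and oligodendrocytes. Neuronal fragments can still pass, however few neurons survive.
2. Gate high and intermediate events separately and compare their forward and side scatter, because their distinct profiles help locate the boundary.
3. Pilot high-only and combined sorts against unsorted material by qPCR. Evidence is limited, so contamination must be measured locally. Tighten the gate if Snap25, Syt1, Pecam1 or Tie1 remains poorly depleted.
4. **Build the reference from high-only sorts.** Omitting intermediate events is what brings both unwanted signals down.
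5. Before deconvolution, confirm in log2 transcripts per million that Aldh1l1 and Aqp4 are high, while those four markers, Mog, Pdgfra and Pdgfrb are very low. Reference errors affect every later estimate.
6. Archive the gate with the reference, since dim astrocytes may be underrepresented.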